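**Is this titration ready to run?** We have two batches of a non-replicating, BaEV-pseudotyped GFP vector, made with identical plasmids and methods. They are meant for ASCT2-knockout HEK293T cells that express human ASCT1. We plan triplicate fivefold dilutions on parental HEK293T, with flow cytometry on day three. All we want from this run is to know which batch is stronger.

**Best answer.** You are measuring on one kind of cell for use on another. A figure carried across like that keeps the advantages of the cells it came from, and misleads anyone who relies on its absolute size.

Here the parental titre mostly reflects ASCT2. Human ASCT1 alone admits BaEV vectors so poorly that the effective titre on your knockouts may well be a thousandfold lower. That would wreck a dose calculation.

But you are asking only for a ranking. Both batches contain the same kind of particle, so both pay the same penalty, and dividing two titres by one factor cannot change which is larger.

Run it as written. Take wells in the linear range, multiply the positive fraction by the number of cells at transduction, divide by the volume of stock, and pick the higher batch.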